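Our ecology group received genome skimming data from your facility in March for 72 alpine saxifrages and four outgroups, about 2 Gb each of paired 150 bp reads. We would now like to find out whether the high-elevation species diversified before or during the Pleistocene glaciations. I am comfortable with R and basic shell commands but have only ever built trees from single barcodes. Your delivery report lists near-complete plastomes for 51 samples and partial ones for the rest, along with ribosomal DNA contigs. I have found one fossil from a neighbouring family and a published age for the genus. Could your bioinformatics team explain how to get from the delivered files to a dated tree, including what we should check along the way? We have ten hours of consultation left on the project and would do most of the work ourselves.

We suggest building a plastid gene tree in IQ-TREE and dating it in BEAST 2. Annotate the plastomes with GeSeq, extract shared coding genes with one inverted repeat removed, and align with MAFFT. Recover genes from partial samples by mapping reads to a close relative, masking positions below about 10-fold depth. Check for internal stop codons and unusually long branches.

Build a separate ribosomal tree, because saxifrages hybridise and strong conflict could mean plastid ages misrepresent species divergences.

Add GenBank plastomes so that the fossil's node is represented, and use the fossil as a minimum age. Apply the published genus age with its full uncertainty, checking whether it is a crown or stem age and whether it used the same fossil. Use a relaxed lognormal clock and birth-death prior. Sample the priors alone first, then run two chains until they agree and effective sample sizes exceed 200 in Tracer. Repeat with each calibration separately. If BEAST is too slow, use MCMCTree with approximate likelihood.

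Alignment and filtering can change relative branch lengths, and therefore ages, without changing relationships, especially with only an outside fossil. To see whether yours move, keep the calibrations fixed and re-date once with a codon-aware alignment (MACSE) and once without partial plastomes, retaining any that define key nodes.

In R, calculate the proportion of posterior trees in which each high-elevation split is younger than 2.58 Ma, and report the range across analyses. Intervals or alternative estimates spanning that boundary may leave the timing unresolved.

We would spend three consultation hours on sampling and calibrations, three reviewing alignments and trees, and four on settings and interpretation. Book the first before starting long runs.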